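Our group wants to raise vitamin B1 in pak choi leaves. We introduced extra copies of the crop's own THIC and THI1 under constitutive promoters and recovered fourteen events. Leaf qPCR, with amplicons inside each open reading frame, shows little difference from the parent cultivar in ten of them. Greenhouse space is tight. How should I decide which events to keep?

Readings like yours arise when one primer pair amplifies RNA from both the resident gene and its added copy. If resident expression falls as the transgene contributes, the sum barely moves. Arabidopsis carrying both transgenes can have normal totals with over tenfold more free thiamin, apparently through this compensation. It extends to THI1, although only THIC has the riboswitch. The evidence is limited to Arabidopsis seedlings and the repression is inferred, so test your events before discarding any.

1. Harvest matched leaves for RNA and metabolites at one time of day.
2. Amplify a transcribed feature unique to each transgene. Confirm that the parent is negative, and calibrate to a weak, confirmed expressor. Do not subtract these values from totals, because the scales differ.
3. Check for repression with primers in a native-only untranslated region.
4. Quantify free thiamin and its mono- and pyrophosphate by LC–MS/MS, reporting each alongside their molar sum.

Give the space to events with expressed transgenes and improved total B1. Free thiamin can climb steeply while that sum changes little.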